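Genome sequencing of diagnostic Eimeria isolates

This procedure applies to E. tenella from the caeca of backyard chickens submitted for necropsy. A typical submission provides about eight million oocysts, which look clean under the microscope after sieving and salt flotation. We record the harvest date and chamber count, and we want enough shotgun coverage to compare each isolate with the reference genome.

1. Suspend the oocysts on harvest day in 2% potassium dichromate at about 21°C with agitation. Do not extract yet, because even visibly clean material can give almost no parasite reads.
2. Check for about 90% sporulation on day three. Sporulation quadruples the nuclear genomes, but most of the coverage gain comes later.
3. **Continue incubating until five weeks after harvest.** Nuclear coverage can rise a few dozen-fold, probably because host and bacterial DNA decays. Do not freeze, since that should halt the decay. Waiting costs little in organellar reads, as organelles contribute only about 6% of parasite DNA.
4. Wash out the dichromate so that it stays out of the extract. You may also bleach, but do not assume that this replaces storage.
5. Break the tough walls with 0.5 mm glass beads, starting with three 30-second bursts, and extract.
6. Compare the yield with 0.5 µg per million sporulated oocysts. Much more than 4 µg from eight million suggests foreign DNA.

The timing rests on little evidence. To check it, extract weekly aliquots and proceed when parasite nuclear copies per nanogram level off by qPCR.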